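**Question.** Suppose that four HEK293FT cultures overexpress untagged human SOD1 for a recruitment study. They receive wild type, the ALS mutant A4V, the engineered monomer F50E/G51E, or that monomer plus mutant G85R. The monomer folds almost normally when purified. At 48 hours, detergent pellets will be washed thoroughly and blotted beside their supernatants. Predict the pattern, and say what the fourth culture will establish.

**Model answer.** Carry-over of soluble protein is the standard concern with pellets, and thorough washing deals with it. More important is that the evidence for the partner's good behaviour comes from a different setting than the assay. Folding in clean buffer does not guarantee solubility after overproduction and extraction, particularly for a subunit stripped of a potentially stabilizing contact.

It is tempting to predict that the monomer pellets only in the fourth culture, and to count everything there as recruited. That would be an overestimate. Wild type will barely pellet and A4V will pellet strongly, but the monomer alone will resemble A4V. The size of this effect has to be known rather than deduced, and the missing dimer contact remains only a suggested cause. Both proteins will pellet in the fourth culture, which cannot establish that they occupy the same aggregates.

The third and fourth cultures should be compared by their pellet-to-supernatant ratios, with a 24-hour harvest added because the proteins' mutual influence changes over time. Association needs its own test: retention of fluorescent monomer in mutant inclusions after 30 minutes in 0.1% saponin, checked with reversed tags and each fusion alone. The lone monomer fusion will wash out, but this measures a different property and must not be used to dismiss the third culture's pellet.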